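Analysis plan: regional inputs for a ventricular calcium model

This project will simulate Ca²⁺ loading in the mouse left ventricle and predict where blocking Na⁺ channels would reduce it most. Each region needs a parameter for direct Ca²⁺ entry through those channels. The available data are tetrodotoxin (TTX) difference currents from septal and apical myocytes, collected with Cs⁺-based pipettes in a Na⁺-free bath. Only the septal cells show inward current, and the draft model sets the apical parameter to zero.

A zero at the apex would build a false regional contrast into every prediction. The existing traces sum Ca²⁺ influx and Cs⁺ efflux through the same TTX-sensitive channels. That efflux can wholly obscure apical entry and also reduces the septal estimate, so neither dataset will be used for fitting.

We will obtain the parameters from new recordings with impermeant N-methyl-D-glucamine (NMDG⁺) inside. Pipettes will contain 150 mM NMDG, 4 mM Mg-ATP and 5 mM EGTA (pH 7.3, HCl). Both regions will share one NMDG-based bath with 2 mM Ca²⁺ and no permeant monovalent cations.

Steps will span −90 to −25 mV from a −100 mV holding potential. Density will be calculated as control current minus current in at least 10 µM TTX, divided by capacitance. Cells with outward differences will be reviewed for drift or inadequate dialysis before pooling, and each region's whole curve will be fitted.

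We expect smaller but nonzero apical entry. Because prior evidence is sparse and confined to room temperature, we will estimate its size ourselves and carry that uncertainty into the simulations.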